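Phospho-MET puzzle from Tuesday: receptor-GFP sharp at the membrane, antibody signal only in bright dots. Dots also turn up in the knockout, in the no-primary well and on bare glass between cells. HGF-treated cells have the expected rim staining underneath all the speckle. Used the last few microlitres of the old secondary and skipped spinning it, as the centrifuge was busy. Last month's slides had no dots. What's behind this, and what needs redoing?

The dots are almost certainly aggregates from the unspun dregs of the old secondary. They appear without primary, without MET and without cells, so they aren't phosphorylated receptor. The rim after HGF suggests that your stimulation and primary worked, and only the staining needs repeating.

1. Use a fresh vial or aliquot of secondary. Spin it at about 15,000 g for 10 minutes at 4°C, pipette from the top, and use your usual dilution, typically 1:500 to 1:1000.
2. Test it on a no-primary coverslip first, keeping the other reagents the same. If that is clean, you have your answer.
3. If dots persist, the next suspect is particles in the block or wash buffer. Make both fresh and pass them through a 0.22 µm filter. Should that fail, examine mountant alone on clean glass and replace it or the coverslips if it is speckled.
4. Restain untreated and HGF-treated cells, with knockout and no-primary controls. Spare fixed wells from Tuesday will do if they have been kept cold and wet, although phospho signals can fade in storage. Otherwise, repeat the stimulation and fix as before. Keep the samples wet throughout, and give three five-minute washes after the secondary.

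Tuesday's receptor-GFP images are still usable provided the dots don't bleed into that channel, and the rim staining is good preliminary evidence of a response. I wouldn't quantify phospho intensity or colocalization from those slides. Activated MET does enter endosomes, so filtering out the dots could also remove real signal. Extra washing rarely shifts stuck aggregates, so I wouldn't spend time on a rescue.

When you open the new secondary, store it in small aliquots away from light and leave the last few microlitres of each behind. If the centrifuge is busy again, pass the diluted antibody through a low-protein-binding 0.22 µm filter, making a little extra to cover the loss.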